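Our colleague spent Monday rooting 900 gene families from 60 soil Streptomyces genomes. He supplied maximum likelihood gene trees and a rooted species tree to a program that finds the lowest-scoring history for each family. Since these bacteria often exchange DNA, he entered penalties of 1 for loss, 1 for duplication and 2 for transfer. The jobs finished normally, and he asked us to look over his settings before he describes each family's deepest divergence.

The transfer penalty of 2 goes in the wrong direction. Even with frequent exchange, parsimony finds better roots at loss/duplication/transfer costs of 1/2/5 than at 1/2/3 or his 1/1/2.

Rerunning is not enough, however. Reconstruction errors still displace roots, and transfer-laden families tend to be rooted near a tip. He should first use minimal ancestor deviation, which selects the root departing least from a molecular clock, then reconcile to count transfers. Families above approximately 0.05 transfers per leaf should keep that root. Only the remainder should be rerooted at 1/2/5.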